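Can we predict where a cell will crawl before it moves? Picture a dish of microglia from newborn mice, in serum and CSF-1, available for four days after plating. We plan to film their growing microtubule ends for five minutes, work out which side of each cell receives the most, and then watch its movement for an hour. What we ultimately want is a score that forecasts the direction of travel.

Label those cells with single-stranded AAV-DJ, carrying CBh-driven plus-tip eGFP, at an MOI of 5 × 10^4. Two days later, microglia grown this way have enough reporter for you to track their microtubules.

Many of you would have ruled that out, having learned that microglia resist standard AAV and that single-stranded genomes are slow. You would then be optimizing mRNA delivery, or waiting 5-7 days on a specialized capsid with a four-day culture. Yet our score needs only modest expression in some of the cells.

Now, results do differ between laboratories, and activation can alter the very movement we hope to predict. So give your first experiment untreated, virus-only and LPS wells, and examine comets, survival and inflammatory transcripts at 48 hours. Expect the virus-only cells to be trackable, healthy and unactivated. Should they fall short, try adjusting the dose or replacing the lot first.

Infect on day one and record 300 frames at one per second on day three. Then average each cell's comet directions and compare that vector with its path over the following hour.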